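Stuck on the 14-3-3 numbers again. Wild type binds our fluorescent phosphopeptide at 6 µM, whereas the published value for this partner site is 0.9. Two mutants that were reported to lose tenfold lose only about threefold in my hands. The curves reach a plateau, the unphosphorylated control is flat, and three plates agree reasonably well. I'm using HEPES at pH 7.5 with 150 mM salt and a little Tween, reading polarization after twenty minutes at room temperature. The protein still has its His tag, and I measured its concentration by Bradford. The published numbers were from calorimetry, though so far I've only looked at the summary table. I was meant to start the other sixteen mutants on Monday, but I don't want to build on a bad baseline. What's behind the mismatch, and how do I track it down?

Check your peptide concentration first, because too much probe would explain both the weak affinity and the compressed mutant effects. At 10 µM probe, true Kd values of 0.9 and 9 µM give midpoints near 6 and 14. Repeat at 10 and 50 nM, or refit with the quadratic binding equation. If you're already that low, consider these in order:

- The ligands or conditions may differ. Read the paper's methods for peptide length, number of phosphosites, isoform, salt and temperature. Missing flanking contacts could weaken binding and blunt both mutations, so match their peptide.

- The dye may alter binding. Compete with unlabeled peptide and fit a competition model. If that restores the published values, move the dye or screen by competition.

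- Bradford may be off. Remeasure at 280 nm, counting monomers. A shared error shifts every Kd equally, so it can't explain the smaller fold changes alone.

The tag and incubation time are less likely, though rereading a plate at an hour is free.

Hold the sixteen until you've run wild type and both mutants by competition. If the gap remains, try calorimetry on cleaved wild type under the published conditions. If your own methods agree, you have a sound baseline even if it differs from theirs.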